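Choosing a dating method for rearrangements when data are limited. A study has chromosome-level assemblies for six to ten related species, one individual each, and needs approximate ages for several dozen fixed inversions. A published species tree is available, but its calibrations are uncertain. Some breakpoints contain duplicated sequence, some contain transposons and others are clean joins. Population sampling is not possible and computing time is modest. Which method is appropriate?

I would date each inversion by placing it on the species tree, then refine that interval with sequence divergence where the breakpoints allow. This works for every breakpoint type and needs only one genome per species.

Align the assemblies with minimap2, or use gene order for distant species, and confirm that contigs span each junction. Polarise with an outgroup and assign each inversion to a branch by parsimony. The nodes at either end give its approximate age bracket. Check that shared inversions have matching junctions, since breakpoints get reused.

Where there are flanking duplicates, estimate their age as their corrected divergence divided by twice the neutral rate. An inversion can also split an older tandem pair, even if the outgroup has one copy. So use this age for the inversion only if it fits the bracket and the structure suggests staggered breaks created the copies (shared intergenic sequence or truncated genes). Otherwise keep the bracket and treat copy age as a rough maximum, remembering that gene conversion can make copies look younger than the inversion. Transposon ages are weak evidence because the elements may predate the inversion or have arrived later. Clean joins keep their branch interval.

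For inversions that conflict with the species tree, build local trees in IQ-TREE from roughly 10 to 20 kb just inside the breakpoints, as ancestral polymorphism or introgression may be responsible.

Report ages in neutral substitutions per site first, then convert to years under both high and low calibrations, so your ordering survives any recalibration. MCMCTree with approximate likelihood is worthwhile if you need formal intervals on the nodes, although it cannot locate an inversion within a branch.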